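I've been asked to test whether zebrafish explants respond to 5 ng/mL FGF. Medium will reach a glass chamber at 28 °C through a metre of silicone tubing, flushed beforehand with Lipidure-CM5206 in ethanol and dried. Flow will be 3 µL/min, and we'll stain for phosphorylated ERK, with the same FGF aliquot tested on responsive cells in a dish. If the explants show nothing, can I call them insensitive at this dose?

A dead batch of FGF is the obvious fear, but the dish control would expose that. What I can't account for is a protective layer laid down from a liquid that hardly penetrates the material beneath. Such a layer probably has little holding it in place, so a treated surface may behave like a bare one.

My tubing is essentially PDMS, which ethanol barely swells. If its long wall takes up the dilute FGF, I could label explants insensitive when they were merely underdosed. For commercial tubing and FGF, that's only a suspicion.

In PDMS channels, though, this MPC polymer applied from ethanol can leave albumin adsorption almost unchanged. From chloroform-rich solvent it gives blocking that survives ethanol washes and heat sterilisation, probably because the swollen rubber traps the chains as it shrinks.

I'll try 0.5 wt% in 1:9 (v/v) ethanol/chloroform on spare tubing, in the hood, keeping contact brief and watching for distortion. I'll dry it to constant mass, sterilise it and rinse with buffer. Before interpreting any negative stain, I'll assay the FGF leaving the full metre at our working dose and flow.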